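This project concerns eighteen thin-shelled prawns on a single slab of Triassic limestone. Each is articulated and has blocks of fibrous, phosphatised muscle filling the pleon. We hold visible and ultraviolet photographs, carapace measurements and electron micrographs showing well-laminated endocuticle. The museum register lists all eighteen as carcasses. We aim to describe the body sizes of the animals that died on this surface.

Analysis plan. We will accept the registered identifications. A carcass label is unsafe in thin-shelled prawns when it rests on lamination alone, because their moults can preserve the same layering. Here every specimen contains muscle, which an animal does not leave behind when it sheds. All eighteen are therefore carcasses, whatever their cuticle shows.

For each individual, we will cite muscle as the basis of the assignment and link the entry to a photograph showing the fibres. Lamination will appear in the description of preservation. Emission spectra serve to check bodies that look empty, and this slab has none, so neither spectroscopy nor further cuticle sampling is scheduled.

Carapace length, taken between the same landmarks on every prawn, will represent body size. Any individual with a hidden or damaged landmark will stay in the count of dead animals but be omitted from the size summary. We will plot each usable length and report the median and range, limiting our conclusions to this bedding surface.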